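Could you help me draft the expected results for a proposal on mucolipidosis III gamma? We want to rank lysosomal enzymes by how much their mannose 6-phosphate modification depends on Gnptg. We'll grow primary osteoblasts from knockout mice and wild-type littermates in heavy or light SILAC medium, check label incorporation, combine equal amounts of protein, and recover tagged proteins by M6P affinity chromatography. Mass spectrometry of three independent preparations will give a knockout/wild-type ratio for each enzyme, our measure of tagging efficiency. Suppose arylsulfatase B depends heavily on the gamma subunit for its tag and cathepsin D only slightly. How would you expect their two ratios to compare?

The column recovers enzyme molecules that carry M6P, so each ratio reflects both the amount of enzyme and the fraction tagged. Lower transcription in the knockout could therefore mimic poor tagging. To reverse your comparison, however, cathepsin D expression would have to fall, or arylsulfatase B expression rise, by enough to offset a large tagging difference, probably severalfold. Gnptg encodes a subunit of a Golgi enzyme, and any transcriptional response to lysosomal storage is more likely to be a modest, broadly shared increase. That could shuffle close neighbours in your ranking but is unlikely to swap these two.

Secretion of untagged enzyme also lowers its cellular abundance, but those molecules would not have bound the column anyway. Likewise, differences between the enzymes in abundance, capture and ionisation largely cancel, because each is compared with itself in a mixed sample.

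You should expect arylsulfatase B to have a much lower knockout/wild-type ratio than cathepsin D. As rough illustrations, it might be 0.1–0.3, against 0.7–1.0 for cathepsin D. For the proposal, you could write: "We expect strongly Gnptg-dependent enzymes such as arylsulfatase B to be markedly depleted from the knockout M6P fraction, whereas weakly dependent enzymes such as cathepsin D will be recovered at near wild-type levels, reflecting residual activity of the alpha and beta subunits." If the knockout arylsulfatase B signal is undetectable, report its ratio as an upper limit. Transcript measurements would help resolve enzymes with similar ratios.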